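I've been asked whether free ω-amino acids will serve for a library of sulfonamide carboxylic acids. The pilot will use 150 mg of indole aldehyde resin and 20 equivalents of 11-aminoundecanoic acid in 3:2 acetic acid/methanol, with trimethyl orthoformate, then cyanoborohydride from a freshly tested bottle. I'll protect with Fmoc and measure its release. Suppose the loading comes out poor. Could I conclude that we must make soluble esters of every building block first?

Tired reductant would be everyone's first suspect, but this bottle will just have been tested.

Before blaming the substrate, I need to consider that the mixture holds an auxiliary with chemistry of its own. Something put in to mop up a by-product can also intercept the reactants, and the outcome then looks just like a substrate that won't react.

My auxiliary is the orthoformate. Besides taking up water, it might consume amine or park the resin's aldehyde as an acetal. Those are only possibilities, but in this system it does give a low loading, roughly a third of what molecular sieves allow. The evidence for that number is narrow, and it may shift with chain length. A poor pilot would therefore count only against this particular recipe. Reading it as a verdict on free amino acids could commit us to a needless esterification and deprotection for the entire library.

Unprotected ω-amino acids can be loaded directly in this solvent, and the fair test uses a large excess of 3 Å sieves, however odd they seem in acid. I'll dissolve 2.4 mmol of amino acid completely in 7.5 mL of glacial acetic acid and add it to the resin and 5 g of pellets in 5 mL of anhydrous methanol, with no orthoformate. That shakes at 37 °C for 18 hours. I'll decant the resin from the pellets before reducing with 3.6 mmol of NaBH3CN for another 18 hours, vented in the hood because of hydrogen and HCN. Then I'll wash off all the dust, protect, dry, and judge the route on that sample's loading.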